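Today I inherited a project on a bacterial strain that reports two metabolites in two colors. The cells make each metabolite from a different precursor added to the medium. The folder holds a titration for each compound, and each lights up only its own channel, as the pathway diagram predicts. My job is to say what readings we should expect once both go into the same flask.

I cannot tell from these titrations. A compound that never becomes the ligand and does nothing alone may still amplify the real precursor's signal through regulation or physiology, even at low doses. I will run replicate, unsaturated cultures with neither, A, B and both. For A's channel, E = (F_AB − F_B)/(F_A − F_none) should equal 1 under independence, and I will swap the letters for B's. If E is reliably higher, I will titrate the co-substrate downward, delete the enzyme linking the pathways, retest and recalibrate. This host may show nothing, but only the mixture can tell me.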